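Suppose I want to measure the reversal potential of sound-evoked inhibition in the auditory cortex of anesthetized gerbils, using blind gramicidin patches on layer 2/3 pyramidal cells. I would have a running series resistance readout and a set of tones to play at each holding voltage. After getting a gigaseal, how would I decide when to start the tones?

Start when series resistance is stable below 100 MΩ. In layer 2/3 pyramidal cells of living mouse visual cortex, fresh, warm 80 μg/mL gramicidin brings successful patches to about 50 MΩ within 10 minutes, so hour-long waits there are probably wasted. That timing isn't established in gerbils, and slow patches may just be abandoned too soon. In spare approved time, follow about ten slow ones for up to an hour. Unless waiting yields more usable cells per hour, use that mix and restart whenever you're above 100 MΩ at 10 minutes.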